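A label leaves much of a bottle's contents unspecified, yet the named ingredient gets credit for whatever they do. Fucosidase from kidney is sold to remove the sugar fucose, but a trace of another enzyme probably lets it alter chains that have none, so analysts overcount fucose.

Powders sold as the seaweed polymer fucoidan vary widely, and some contain no detectable fucoidan. They can still give a believable molecular weight, so only analysis of their composition exposes them.

**Exercise**

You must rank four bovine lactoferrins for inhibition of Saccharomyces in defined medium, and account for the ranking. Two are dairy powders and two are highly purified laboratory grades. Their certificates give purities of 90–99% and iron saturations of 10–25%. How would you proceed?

**Solution**

These certificates also leave contents undescribed. Binding capacity, like the polymer's weight, is reassuring but incomplete, and protein fragments are the probable counterpart of the stray enzyme. An identity test won't help, however, because the fragments come from lactoferrin itself.

Calculated capacity would predict a near tie. In fact, judging from few products, intact protein can remain about 16-fold weaker than fragment-rich powder even when stripped of iron. The powder's activity can survive dialysis and vanish with iron loading, but neither excludes fragments.

Run each product on SDS-PAGE at 2 and 100 μg per lane. Prepare untreated, iron-depleted and iron-loaded portions, remeasure protein and iron, and test them together up to 1,024 μg/ml. Read the iron effect within each product, and the source effect across depleted products.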